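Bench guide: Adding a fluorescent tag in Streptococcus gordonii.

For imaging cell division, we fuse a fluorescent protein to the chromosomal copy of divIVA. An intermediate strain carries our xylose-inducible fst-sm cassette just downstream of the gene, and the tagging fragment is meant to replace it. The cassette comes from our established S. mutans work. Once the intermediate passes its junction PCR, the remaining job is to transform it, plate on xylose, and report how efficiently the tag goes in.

A quick count would score xylose survivors as tagged cells, when nearly all could be unchanged. The XylR(A7S) cassette gives almost no selection in S. gordonii, whereas XylR(A7T) gives about a thousandfold, despite their equivalence in S. mutans.

1. Read the sequence of xylR, the promoter, the ribosome binding site, and fst-sm. Junction PCR cannot reveal the decisive residue.

2. Build an A7T intermediate if yours differs, and test them side by side at divIVA. The expectation comes from a single strain and may not hold here.

3. Titer several clones with and without 1% xylose. Accept those whose counts fall at least a thousandfold and whose uninduced growth is normal, because leakiness encourages suppressors.

4. If counts hardly fall, replace the variant and check another insertion site. Without selection, finding a one-in-a-thousand replacement reliably takes thousands of colonies.

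5. Transform a passing clone alongside a no-DNA control, which shows the background. Verify marker loss and sequence the fusion before counting any colony as tagged.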